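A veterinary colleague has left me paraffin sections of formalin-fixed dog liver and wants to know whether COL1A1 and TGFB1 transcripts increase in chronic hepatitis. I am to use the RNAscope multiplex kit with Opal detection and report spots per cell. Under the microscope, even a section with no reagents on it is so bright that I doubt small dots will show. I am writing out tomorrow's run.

Photobleach once AMP1–3 are finished, before any HRP reagent or Opal goes on. The completed trees tolerate this, whereas bleaching ahead of the probes harms staining and bleaching last threatens the dyes. After a PBS rinse, I will give the slides 30 minutes on a white lightbox in fresh 4.5% hydrogen peroxide plus 24 mM NaOH in PBS, then wash well with sterile deionized water and wash buffer. Support for this order is thin, so I will first check that canine PPIB counts hold against an unbleached neighboring section.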